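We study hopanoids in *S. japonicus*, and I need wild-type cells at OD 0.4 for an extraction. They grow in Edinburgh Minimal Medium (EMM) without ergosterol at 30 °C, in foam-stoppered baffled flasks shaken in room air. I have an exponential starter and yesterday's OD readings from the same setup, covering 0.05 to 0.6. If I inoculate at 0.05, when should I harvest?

You can take the harvest time straight from yesterday's curve. EMM becomes uncertain for this species when oxygen is excluded. It can support anaerobic growth without sterols, but reports from different laboratories conflict, so anyone working that way should test it locally after an anaerobic preculture. Your flasks are shaken in air, so keep your medium and proceed.

Plot ln(OD) against time and fit the straight portion to obtain the slope μ. The doubling time is ln(2)/μ, and the time to harvest is lag + ln(0.4/0.05)/μ. That comes to three doublings plus any lag, provided that 0.4 lies within the straight portion. An exponential starter diluted into the same prewarmed medium should show little lag.

Keep the flask size, fill volume and shaking speed as they were yesterday so that the fitted rate still applies. Read the OD about one doubling before the predicted harvest, adjust the time if necessary, and collect at 0.4. There is no reason to add ergosterol.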